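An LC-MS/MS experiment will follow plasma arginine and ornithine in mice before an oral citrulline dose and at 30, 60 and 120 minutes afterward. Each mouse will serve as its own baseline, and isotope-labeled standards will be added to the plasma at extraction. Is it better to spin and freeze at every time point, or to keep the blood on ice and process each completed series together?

Spinning and freezing at every time point is better, as the arithmetic shows.

Write measured arginine as M = A − L, where A is the concentration in the mouse and L is any loss before extraction. The labeled standards arrive too late to correct for L. The apparent response is then:

M(final) − M(baseline) = true response + L(baseline) − L(final).

The losses cancel only if they are equal. With batching, the baseline waits two hours while the final sample hardly waits at all. After that long on ice, some mouse blood yields arginine below 20 µM and ornithine above 150 µM, most likely because of the hold. A large baseline loss would inflate the response, and since only some samples are affected, no constant can correct it.

To estimate L for an unavoidable delay, halve draws from several mice, both before and after dosing. Spin one half immediately and the other after the longest hold, quick-freeze each plasma, assay together and subtract held from immediate. Batch only if L is small beside the expected response in every pair. Otherwise, centrifuge each EDTA sample immediately, quick-freeze the plasma and store it at −80°C.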